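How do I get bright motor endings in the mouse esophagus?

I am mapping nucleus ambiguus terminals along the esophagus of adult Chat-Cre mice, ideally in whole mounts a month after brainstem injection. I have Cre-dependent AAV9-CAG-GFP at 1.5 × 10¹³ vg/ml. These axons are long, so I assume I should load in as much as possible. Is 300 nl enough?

That may be more than the mice can tolerate. Your injection lands in the ventrolateral medulla, among circuits for swallowing, breathing and blood pressure. Animals given AAV there can reportedly seem healthy for two to three weeks and then deteriorate abruptly, short of your one-month harvest. Nobody has established why.

I would start with a tenfold dilution in cold sterile PBS, which puts you at 1.5 × 10¹² vg/ml. Make three 50 nl deposits on one side, spaced about 300 µm along the nucleus, and leave the pipette in for five minutes after each. The total is about 2.3 × 10⁸ vg, a twentieth of your proposal.

This recipe comes from tracing to cardiac ganglia in immunostained sections, and the evidence is thin. Check its sensitivity in your tissue by running a month-long pilot and comparing anti-GFP-stained sections with whole mounts. Record weight, breathing and activity every day against predefined humane endpoints. Late illness calls for less virus, while dim endings call first for better detection.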